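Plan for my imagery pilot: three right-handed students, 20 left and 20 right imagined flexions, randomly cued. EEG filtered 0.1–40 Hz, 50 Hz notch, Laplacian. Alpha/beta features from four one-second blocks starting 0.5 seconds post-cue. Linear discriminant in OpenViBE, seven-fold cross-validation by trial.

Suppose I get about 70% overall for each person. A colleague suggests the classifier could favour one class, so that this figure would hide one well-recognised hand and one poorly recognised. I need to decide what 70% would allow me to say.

Consider what your student experiences. They wait without knowing which hand is next, see the cue, and begin imagining, with sensorimotor rhythms weakening at about the time your window opens. Their concentration may fade by the fourth second or late in the session, but random cueing spreads that across both hands. It should mainly cost you some accuracy.

A right-hander may imagine one hand more consistently, so your colleague's asymmetry is possible. With 20 trials per side, however, overall accuracy is exactly the mean of the two hands' accuracies. Always favouring one hand earns only 50%, and the most extreme split compatible with 70% is 100% and 40%. That would need a badly displaced boundary or very unequal variability, whereas a linear discriminant trained on balanced classes places its boundary midway between their means. Something like 75% and 65% is more likely.

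You can say that left and right imagery trials were distinguishable at about 70% balanced accuracy in these three people within a session. Counting trials as the independent units, 28 of 40 beats chance at roughly p = 0.01, one-sided, with a rough interval of 55–82%. Include the confusion matrix to show each hand's rate, but expect that conclusion to stand.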